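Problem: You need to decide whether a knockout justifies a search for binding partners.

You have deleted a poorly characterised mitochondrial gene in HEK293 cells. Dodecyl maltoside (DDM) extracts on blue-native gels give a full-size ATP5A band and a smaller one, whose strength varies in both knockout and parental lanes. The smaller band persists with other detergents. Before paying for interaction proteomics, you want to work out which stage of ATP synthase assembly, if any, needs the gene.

Likely difficulty: Coomassie G-250 can break finished ATP synthase into F1 and Fo. The liberated F1 looks like a stalled intermediate and could send you after a defect that does not exist. Your detergent trials cannot settle this, because the dye was present every time.

Remedy: Remeasure assembly by high-resolution clear-native PAGE, where mixed detergent micelles provide the charge, and base your decision on that.

1. Solubilise fresh material for 15 minutes on ice in 50 mM bis-tris, pH 7.0, with 1 M 6-aminocaproic acid and 0.5% DDM. Titrate from 1–2.5 g of DDM per gram of protein, then match the ratio between lines.
2. Spin for 20 minutes at 16,000 × g. To the supernatant, add one-tenth volume each of 50% glycerol and 0.1% Ponceau S. Exclude Coomassie from every solution.
3. Apply 5–10 µg of protein to a 3–12% gel with a 3% stack.
4. Fill the cathode chamber with 50 mM Tricine, 15 mM bis-tris, 0.05% sodium deoxycholate and 0.02% DDM, and the anode chamber with 50 mM bis-tris-HCl, both near pH 7.0.
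5. Run at 4°C and no more than 15 mA, raising 100 V to 200 V after the stack. Stop before the front escapes, or you will lose free subunits.
6. Immunoblot for ATP5A. Look for holoenzyme around 610 kDa, F1 around 390 kDa and free subunit near the front. Enzyme missing its mitochondrially encoded subunits may appear around 550 kDa.
7. Divide holoenzyme signal by all ATP5A signal in the lane for a semi-quantitative assembled fraction.

Verification: Parental cells should have little or no free F1, and the holoenzyme should react with anti-ATP8. Cells without mitochondrial DNA show where true subassemblies run. Dye damage affects only some samples and its size is not established, so test one extract on both gel types. F1 confined to the blue gel suggests an artefact. Pursue an assembly role if knockout-specific subassemblies persist without Coomassie.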